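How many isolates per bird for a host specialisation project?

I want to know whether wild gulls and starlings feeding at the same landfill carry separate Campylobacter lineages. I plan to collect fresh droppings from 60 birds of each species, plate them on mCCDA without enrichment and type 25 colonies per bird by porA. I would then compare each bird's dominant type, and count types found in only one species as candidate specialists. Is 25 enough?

Colony number alone won't settle this. In mixed samples from the chicken gut, dozens of picks often miss abundant types that are growing on the same plate. Every pick can be the same type even though it accounts for only a fifth of the reads obtained straight from the sample. If your birds behave similarly, a lineage common in both hosts could pass for a specialist. The gap may be larger or smaller in wild birds, so build in a check.

1. Split each dropping. Bead-beat one portion, extract the DNA and dilute it 1:10 to reduce inhibition. Amplify the porA short variable region in triplicate with a high-fidelity polymerase, and deep-sequence it.

2. Plate the other portion and pick the isolates you need for lineage assignment. Then harvest all the growth and deep-sequence the same marker. This sweep shows what grows. Its proportions can depart substantially from the direct reads, so use the direct reads for abundance.

3. Discard chimeras, sequences with stop codons and variants with ten or fewer reads across the dataset. Compare samples at equal depth.

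4. For about five droppings, covering both species, compare your 25 picks with both sets of reads. Random picking of n colonies misses a type at frequency p with probability (1 − p)^n, or about 0.4% for 25 picks and a type at 20%. If abundant types go missing more often than that formula allows, don't judge composition from picks.

5. Wherever identical picks are all you have, write "one type detected among 25 colonies". That establishes neither that the type dominates nor that the bird carries nothing else.

For your landfill birds, build the table of types by host from direct reads, and use the isolates to characterise the lineages that appear restricted to one species.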